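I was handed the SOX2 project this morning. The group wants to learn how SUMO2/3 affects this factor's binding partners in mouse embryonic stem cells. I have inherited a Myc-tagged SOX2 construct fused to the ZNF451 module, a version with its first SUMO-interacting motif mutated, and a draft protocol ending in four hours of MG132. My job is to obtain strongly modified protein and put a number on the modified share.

What is the MG132 for? It assumes that the proteasome is destroying my conjugates, and nobody has shown that. Meanwhile, blocking the proteasome ties up SUMO2/3 on other proteins. This module needs one SUMO to transfer and a second on the back of the E2, so a shortage could explain why the drug can lower its output. I will harvest without it.

The control worries me too. Losing one motif can leave the module active inside cells, so I will mutate the second as well.

I will express the intact fusion, the double mutant, unfused SOX2 and a noncleavable linear SOX2-SUMO2 standard, all tagged, for 24 to 48 hours. A spare fusion well gets the E1 inhibitor ML792 at 5 µM for four hours, which should erase real conjugates. My lysis buffer will be cold Tris-buffered saline with 20 mM N-ethylmaleimide, 5 mM EDTA, 1% Triton X-100, 0.1% SDS and protease inhibitors.

Since crude lysate could conceal the modification, I will immunoprecipitate through Myc before probing for Myc and SUMO2/3. SUMO2/3 over Myc gives me R, and dividing by the standard's R gives the approximate modified share. Multiple SUMOs on one molecule will make that an overestimate.

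Could SOX2 be an exception? It could, since experience elsewhere is mixed and the evidence is thin. In a side experiment I will compare vehicle, 20 µM MG132 for four hours, cycloheximide at 30 µg/mL starting 30 minutes earlier, and the combination. I need R, total fusion, ubiquitin conjugates and free SUMO2/3, so small proteins must stay on the gel. If R drops along with free SUMO while the fusion level stays put, I will suspect depletion, after checking a hot SDS lysate for insoluble conjugates. Only a clear increase in signal will put MG132 back in my protocol.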